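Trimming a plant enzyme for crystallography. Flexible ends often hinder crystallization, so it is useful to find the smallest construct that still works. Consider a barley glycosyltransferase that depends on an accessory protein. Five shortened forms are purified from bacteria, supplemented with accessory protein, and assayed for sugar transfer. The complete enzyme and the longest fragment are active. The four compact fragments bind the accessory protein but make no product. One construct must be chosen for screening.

Rejecting the compact fragments now could discard the best candidate. Some partners protect an aggregation-prone surface, and a fragment may need this protection as it is synthesized, even when the complete enzyme can be activated afterwards. Binding does not establish that the fragment is undamaged.

The decisive measure is to co-express each fragment, as well as the complete enzyme, with the accessory protein. Tag the untrimmed end, isolate the complex through that tag, and remove aggregates by gel filtration. Determine both subunits on a calibrated gel, then assay equal amounts of enzyme, supplying extra partner until the rate levels off. Run the separately purified series in parallel, together with partner alone and a co-expressed inactive mutant. For each route, calculate:

Relative activity = fragment's initial rate per enzyme ÷ complete enzyme's initial rate per enzyme.

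A fragment active only after co-expression contains everything catalysis requires and should be produced that way for screening. A soluble, unaggregated complex that remains inactive has probably been trimmed too far. Rescue is sparsely documented, so establish it construct by construct.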